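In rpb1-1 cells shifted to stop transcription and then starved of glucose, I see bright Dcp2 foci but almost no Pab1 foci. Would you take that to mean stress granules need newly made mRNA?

No, not from that result alone. Stress granules form largely from existing mRNAs released from translation, and shifting rpb1-1 does more than stop new synthesis.

My first suspicion would be depletion of the overall mRNA pool. Many yeast mRNAs have half-lives of minutes to tens of minutes, so a long shift leaves much less polyadenylated RNA for Pab1 to bind. Bright Dcp2 foci are compatible with that, since P-bodies can hold deadenylated RNA. The other strong candidate is the temperature shift itself, because an hour at 37°C can suppress starvation granules, possibly by inducing chaperones such as Hsp70 and Hsp104. Check your timing too, as Pab1 foci tend to be later and fainter than P-bodies, forming within about 10 minutes and sometimes fading by 30.

I'd run rpb1-1 beside an isogenic wild type, both grown to mid-log at 25°C. Shift them to 37°C for 5, 10, 15, 30 and 60 minutes, wash twice into glucose-free medium at 37°C, and image after 10 and 30 minutes. Include both strains starved at 25°C, plus shifted samples kept in glucose. Adding an equal volume of 49°C medium while swirling makes the shift almost immediate. Keep the stage warm too, so that transcription doesn't resume.

If the shifted wild type also loses Pab1 foci, heat pretreatment is the problem. Shorten the shift rather than starving longer, and judge the mutant only where wild type stays near its unshifted response. If the mutant fails even at 25°C, suspect a baseline strain defect. If it alone makes granules after a short shift but loses them progressively, depletion fits best, and oligo(dT) FISH will show whether cytoplasmic poly(A) RNA falls in parallel. Check that Pab1 hasn't accumulated in the nucleus, too.

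Loss of granules in the mutant alone within five minutes, while poly(A) RNA remains abundant, would make your idea much more credible. I'd then confirm it without heat, using Rpb1 anchor-away in a rapamycin-resistant background or an auxin degron. Thiolutin and phenanthroline are weaker tests because they disturb stress signalling themselves.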